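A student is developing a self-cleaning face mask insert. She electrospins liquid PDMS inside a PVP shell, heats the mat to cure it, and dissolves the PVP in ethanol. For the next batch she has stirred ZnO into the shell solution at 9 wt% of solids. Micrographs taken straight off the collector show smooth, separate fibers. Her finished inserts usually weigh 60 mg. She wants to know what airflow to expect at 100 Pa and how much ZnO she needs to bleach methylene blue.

An airflow reading comes from the gaps that remain between fibers after the last wash. A micrograph taken at the collector records something earlier, namely a solid PVP casing that holds its shape whatever the state of the silicone inside.

It follows that the gaps survive only if the cores can stand alone when the casing dissolves. ZnO beside liquid silicone may impede crosslinking or encourage the layers to mix. Neither explanation is proven, but her perfect-looking mat can wash down to an almost airtight film. Only about 1 wt% ZnO may remain in that film, so a small amount is no protection.

The particles should therefore arrive after the network has set, which gives this order of work.

1. Spin with no ZnO in the shell, collecting on mesh at 100 °C, and hold at that temperature for 24 hours.
2. Dissolve the PVP with three ethanol rinses.
3. Submerge the mat, on its mesh, in isopropanol containing 0.1–0.35 mg/mL ZnO, supplying roughly 4–14% of the membrane's mass. Since volume equals ZnO mass divided by concentration, 10% of 60 mg requires 6 mg, or 30 mL at 0.2 mg/mL.
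4. Illuminate at 365 nm and 5 mW/cm² for two hours, then rinse and dry.

Because fusion appears on washing, she should image the finished inserts and measure their airflow before any dye work. Masks pass roughly 80–180 L/(m²·s) at 100 Pa. Plain mats vary widely too, so she needs several as controls. Bleaching cannot show that pores are open, since a sealed film also bleaches dye.

She should then keep the lowest loading that bleaches adequately compared with a UV-exposed plain mat. Around 3 wt% retained may do nothing, while around 7 wt% should be active but with less predictable airflow. Particle capture needs its own measurement, because alcohol removes electrostatic charge.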